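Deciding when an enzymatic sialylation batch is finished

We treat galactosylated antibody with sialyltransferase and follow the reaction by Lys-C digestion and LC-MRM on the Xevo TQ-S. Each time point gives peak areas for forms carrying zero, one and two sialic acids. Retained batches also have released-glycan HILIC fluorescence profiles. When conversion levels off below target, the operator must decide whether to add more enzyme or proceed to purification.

1. Inject pure disialylated glycopeptide before adding enzyme. Record its area P and the coeluting monosialylated area D, and compute F = D/(D + P). Product broken in the source can resemble an unfinished reaction.

2. Test desolvation temperature, desolvation gas and capillary voltage in one factorial experiment, with repeated center runs near 400 °C, 400 L/h and 3 kV. This step matters most, because heat, gas and, more weakly, capillary voltage can cause damage that a cone ramp never reveals.

3. Model F alongside product signal, and adopt the lowest F compatible with reliable integration. Too little drying can cost sensitivity.

4. Check cone and offset against F, setting them for signal if it does not move. Their lack of influence is not established for every peptide.

5. Reanalyze a retained batch and calculate each form's k as its HILIC fraction divided by its MRM fraction. Convert areas A to kA/Σ(kA), because intact glycoforms also differ in response.

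6. Confirm agreement on different batches, especially for sialylated forms, then remeasure the reaction. Only a shortfall that remains justifies more enzyme.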